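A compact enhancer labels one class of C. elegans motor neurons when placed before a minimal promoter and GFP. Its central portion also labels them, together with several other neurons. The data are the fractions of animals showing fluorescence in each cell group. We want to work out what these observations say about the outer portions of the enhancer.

Each fraction reflects a whole construct, so write it as E(left, core, right). Trimming measures E(absent, core, absent), with new junctions and spacing. Constant-length substitution measures E(replaced, core, replaced). Since neighboring elements can interact, the first can be positive while the second is zero. Isolated sufficiency therefore cannot establish dispensable flanks, especially when the pattern has broadened. It follows that we must both delete and substitute each flank, singly and together, comparing every cell group with the intact enhancer. This argument permits disagreement but does not tell us its frequency.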